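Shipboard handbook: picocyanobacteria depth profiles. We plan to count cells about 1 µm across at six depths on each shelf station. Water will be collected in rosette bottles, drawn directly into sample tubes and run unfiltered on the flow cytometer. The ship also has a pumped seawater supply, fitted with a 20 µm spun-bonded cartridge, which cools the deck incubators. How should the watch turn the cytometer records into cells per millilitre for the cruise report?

1. Calculate abundance directly from the bottle sample, with no allowance for prefilter loss. Such loss matters when small cells are collected or counted downstream of a cartridge: a 20 µm unit can remove a third to a half of cultured Synechococcus. Here the cartridge serves the incubator supply, and the counted water never passes through it. Adjusting for it would inflate the profile.

2. Label each tube with station, cast, bottle and depth. Rinse it three times with water from that bottle before filling, so that residues do not contaminate the sample.

3. Keep the tubes cool and dark, and analyse them promptly. Cell numbers and fluorescence can change while live samples wait.

4. Run reference beads and a particle-free seawater blank. The beads reveal drift in the optics, and the blank shows how many background events fall within the counting region.

5. Establish the volume analysed with the instrument's calibrated volume measurement or with counting beads. Any error in this volume carries straight into the concentration.

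6. Mix each tube gently and acquire at a rate low enough to register cells singly. Identify picocyanobacteria by light scatter and pigment fluorescence, inspecting the gates at every depth because pigment content changes with light. Flush between tubes to limit carryover.

7. Divide the gated events by the millilitres analysed, and subtract the blank expressed in the same units. Multiply by the dilution factor if you diluted the sample, so that the result refers to the original seawater.

8. Repeat the count on a second tube from the same bottle, since poor agreement can reveal a handling or fluidics fault. When the pair agrees, enter the mean in the cruise report as the abundance at that depth.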